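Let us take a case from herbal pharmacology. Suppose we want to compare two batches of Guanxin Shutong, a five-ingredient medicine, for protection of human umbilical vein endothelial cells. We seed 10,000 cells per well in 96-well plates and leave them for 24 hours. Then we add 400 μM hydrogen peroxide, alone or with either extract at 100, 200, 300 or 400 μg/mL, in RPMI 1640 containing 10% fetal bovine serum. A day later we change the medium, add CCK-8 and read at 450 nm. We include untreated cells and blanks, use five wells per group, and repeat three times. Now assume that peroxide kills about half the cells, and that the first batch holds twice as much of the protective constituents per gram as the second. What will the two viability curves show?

Let's put extract concentration on the horizontal axis and viability on the vertical, with untreated cells at 100% and peroxide alone near 50%. Both curves start from that lower point. Since the first batch delivers twice the protective material per microgram, we are essentially drawing one dose response on two scales.

Could the extract's own toxicity bend those curves down? It would have to kill enough cells to offset the rescue, perhaps a few tens of percent. For a crude mixture at no more than 400 μg/mL, with serum binding many of its hydrophobic and phenolic components, that is possible but not the likeliest outcome, and nothing here points to it. We would look for it as a downturn at the top dose, and extract-only wells would confirm it.

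We might also worry that plant polyphenols reduce the CCK-8 reagent and imitate living cells. However, we change the medium first, so only a small residue remains, which is unlikely to rival the signal from thousands of cells. Finally, because extract and peroxide go in together, some protection could come from removing oxidant in the medium. That limits what we can say about mechanism, but it would still scale with the protective constituents and preserve the ranking.

So we expect both curves to rise from about 50% towards the untreated level, with the first batch above the second and reaching any given protection at about half the concentration. The first batch at 100 μg/mL should roughly match the second at 200, and the first at 200 should match the second at 400. We should not expect twice the viability at a given dose, and the gap will narrow at the top if protection approaches its plateau.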